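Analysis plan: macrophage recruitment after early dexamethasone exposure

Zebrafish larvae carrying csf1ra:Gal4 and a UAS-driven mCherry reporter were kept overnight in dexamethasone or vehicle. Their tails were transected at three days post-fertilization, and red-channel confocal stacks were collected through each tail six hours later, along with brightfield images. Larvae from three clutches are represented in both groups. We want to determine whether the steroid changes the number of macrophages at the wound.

Count the mCherry-positive leukocytes directly and report them as macrophages. The existing images are sufficient for this purpose.

A second reporter would be needed if the label were mpeg1:mCherry (gl23). That line also marks some neutrophils at tail wounds, so its red count overstates macrophages unless cells evenly filled with both mCherry and mpx:GFP are reassigned to neutrophils. Our label is driven by csf1ra, and the csf1r reporter is not known to share that overlap. We will therefore make no additional cross and apply no correction.

A scorer blinded to treatment will examine the region between the end of the caudal vascular loop and the cut edge, stepping through the slices to separate touching cells. Pigment cells, which this reporter also labels, will be excluded as usual by their shape, superficial position and brightfield appearance.

Each larva will contribute one count. We will compare dexamethasone with vehicle using a negative binomial model that includes clutch, and report the ratio of mean counts with its 95% confidence interval.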